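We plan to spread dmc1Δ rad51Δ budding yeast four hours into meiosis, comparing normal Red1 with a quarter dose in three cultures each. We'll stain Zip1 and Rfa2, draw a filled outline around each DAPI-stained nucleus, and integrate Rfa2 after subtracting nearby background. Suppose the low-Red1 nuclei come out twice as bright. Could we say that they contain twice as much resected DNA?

Your number converts everything inside an outline into an amount of one thing. Whenever something else can enter such a tally, the estimate runs high, and the error won't cancel if one group has more of it. Exercise physiologists meet this when they score fluid retention as intake minus urine: stool water counts as retained, flattering the rich milk drinks that cause more of it.

Your filled outline takes in DAPI-poor holes, where RPA forms large clumps. Their nature is unknown, but they are frequent in rad50S cells, which make breaks without resecting them, and they become more common as Red1 falls. Nearby background won't remove them. Low-Red1 cells do resect further, so you could have the right direction and a badly exaggerated size.

You therefore couldn't claim twofold from whole-nucleus Rfa2. Stain a rad50S version of each Red1 genotype, and use it to set area and DAPI cutoffs for clumps. Apply these blind to at least 100 Zip1-positive nuclei per strain. Keep the nuclei with clumps, but report clump frequency apart from the intensity of foci and tracks on chromatin. For tract length, run a hotspot Southern blot and quantify the bands above the parental fragment.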